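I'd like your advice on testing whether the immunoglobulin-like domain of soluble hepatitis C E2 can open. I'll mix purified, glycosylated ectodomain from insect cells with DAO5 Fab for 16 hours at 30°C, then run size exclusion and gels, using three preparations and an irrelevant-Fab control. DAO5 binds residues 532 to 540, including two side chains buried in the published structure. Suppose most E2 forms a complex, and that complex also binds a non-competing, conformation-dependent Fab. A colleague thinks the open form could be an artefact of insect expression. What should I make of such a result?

Let's start with what DAO5 needs. If it grips two side chains buried in the published fold, that segment must move out for the complex to form. We might worry that it binds only denatured protein, but a damaged minority cannot explain most of the E2 shifting. The conformation-dependent Fab also binds the same complex, so those molecules retain folded structure elsewhere.

Now we take your colleague's point. Using an ectodomain as a stand-in for mammalian E2 relies on the host supplying secretory folding, disulfide formation and glycosylation. Insect cells provide all three and use the same glycosylation sequons. Their glycans are generally smaller, which could alter access or the fraction open at any moment. To create the result outright, though, they would have to give most molecules an otherwise inaccessible local fold while preserving the second epitope. That is possible but unlikely, and nothing here points to it.

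We should also consider the 16 hours at 30°C. That is mild for a disulfide-rich protein, but long enough for Fab to trap a rare, transient state. Mostly complexed therefore need not mean mostly open beforehand. This limits what we can say about populations, but trapping still requires the domain to open.

So we would read the result as good evidence that the immunoglobulin-like domain of soluble E2 can open locally, exposing residues 532 to 540 without global unfolding. An insect artefact is not the likely explanation. Mammalian E2 would test how far the finding generalizes, and opening on virions remains a separate question.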